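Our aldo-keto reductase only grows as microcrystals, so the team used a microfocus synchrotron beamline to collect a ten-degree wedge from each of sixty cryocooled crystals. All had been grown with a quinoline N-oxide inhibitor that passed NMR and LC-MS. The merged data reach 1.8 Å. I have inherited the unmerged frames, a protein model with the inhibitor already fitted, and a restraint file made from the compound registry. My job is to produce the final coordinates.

What catches my eye is an N-oxide on a quinoline ring in crystals that have all been irradiated. That oxygen can migrate to carbon, with the 2-quinolone the likeliest product. Merging many crystals does not undo chemistry in each one, and the purity checks only tell me what entered the drops. The evidence for migration is sparse and the role of X-rays is inferred, so I need to look without presuming the answer.

The main job is to locate the oxygen independently of the registry file. I will delete the inhibitor and nearby waters and calculate a simulated-annealing omit map. I will orient the ring from its fused outline and substituents, exclude a flipped pose, and see where the oxygen density attaches.

Then I will inspect the residuals from N-oxide refinement. Negative density on oxygen alone suggests loss. If there is also a positive peak 1.2–1.4 Å from an adjacent carbon, I suspect migration. Only one heavy atom shifts, by about 2.6 Å, so the overall fit could look fine either way.

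If migration is plausible, I will run identical refinements with separate restraints, expecting about 1.30 Å for N–O and 1.24 Å for lactam C=O. I will compare local peaks, the oxygen's B-factor against the ring, and hydrogen bonds, remembering that the lactam nitrogen is a donor. R-free is too insensitive to help. A mixture needs density at both sites.

To probe the cause, I can merge early and late frames from every wedge separately, if completeness permits. Growth of the new site would implicate X-rays. No change would leave both rapid and earlier conversion open. Chromatography of unexposed crystals could help, whereas intact mass cannot distinguish isomers.

I will deposit whichever species the density supports, with its own definition, and name both the added and modeled compounds. Oxygen on nitrogen means the N-oxide stays. An undecidable map also means it stays, with the uncertainty stated.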